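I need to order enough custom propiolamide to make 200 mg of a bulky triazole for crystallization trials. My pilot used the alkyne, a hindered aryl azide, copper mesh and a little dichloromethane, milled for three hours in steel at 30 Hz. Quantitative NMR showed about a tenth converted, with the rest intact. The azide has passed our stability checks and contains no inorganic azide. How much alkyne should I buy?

Most people would divide the target by the pilot yield, but you could overbuy severalfold. Even metallic copper can benefit from a reductant, and bulky partners need time. Repeat the pilot with and without 1.0 equiv sodium ascorbate, measuring conversion by internal-standard NMR at 3, 6 and 8 h and continuing while it rises. Ascorbate may triple the early yield, and longer milling may double that, although the evidence is slim. Then divide your target moles by the best isolated fractional yield, allowing extra for gradual, shielded scale-up.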